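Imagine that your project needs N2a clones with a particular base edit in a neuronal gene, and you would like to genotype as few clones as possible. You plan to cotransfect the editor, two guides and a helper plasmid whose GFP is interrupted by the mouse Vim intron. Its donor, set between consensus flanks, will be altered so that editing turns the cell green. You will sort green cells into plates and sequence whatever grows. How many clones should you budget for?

Before you count plates, ask what your sorter will be selecting. Most of you would alter one donor base and let the editor put it back. But in this plasmid, in these cells, GFP stays on whichever single substitution you make at the first two intron positions. You would collect transfected cells whether or not their editor had done anything, and your budget would assume an enrichment you might never get.

So alter both positions. Pick the pair so that one edit leaves a single mutant that fluoresces. You do not have to get all the way back to the normal donor.

Build that starting plasmid and its predicted product, and transfect each with a marker but without editor. You want background from the first and a strong signal from the second. Try likely bystander products too, since an edit in the adjoining exon can kill GFP.

Then sort with the helper that passes, sequence the genomic target in a sample of the sorted pool, and set your clone number from that edited fraction.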